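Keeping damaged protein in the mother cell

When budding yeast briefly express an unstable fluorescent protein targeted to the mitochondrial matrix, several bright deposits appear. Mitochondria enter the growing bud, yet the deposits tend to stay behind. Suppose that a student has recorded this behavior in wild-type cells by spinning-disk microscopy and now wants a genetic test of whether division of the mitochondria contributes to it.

Most people would begin by deleting the fission gene DNM1. Fusion then continues unchecked and creates nets in which deposits congregate. Retention may equal or exceed that of wild type, making fission seem useless or harmful. Because deposits are concentrated locally, adjusting for inherited mitochondrial volume leaves the error intact.

Shape must therefore be controlled genetically. Delete DNM1 and then FZO1 to obtain tubular mitochondria that cannot divide. Expect slower clustering and more inheritance. Prepare dnm1Δ mgm1Δ in the same order to examine residual clustering through the matrix. Its matrix is believed to be discontinuous, so expect almost no clustering and the most inheritance, although altered cristae complicate the reading.

Verify morphology with frames taken ten seconds apart. Express the reporter for about 90 minutes, since continuous expression leaves too few deposits to watch them gather. Over at least 90 further minutes, record their number and mean distance from their centroid, then score buds in 150–300 cells of each strain.

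These mutants test fission and fusion jointly. The expectations derive from one reporter in one background, so measure the effect sizes directly.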